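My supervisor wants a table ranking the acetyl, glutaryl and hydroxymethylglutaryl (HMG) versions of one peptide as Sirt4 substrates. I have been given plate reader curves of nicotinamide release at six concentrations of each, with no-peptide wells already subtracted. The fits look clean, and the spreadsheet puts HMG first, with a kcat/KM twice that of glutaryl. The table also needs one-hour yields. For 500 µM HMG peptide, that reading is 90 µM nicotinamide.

Copying these fits into the table could inflate HMG deacylation about 2.5-fold and might put the wrong substrate first. Sirt4 releases nicotinamide before removing the acyl group, and HMG peptide encourages it to hydrolyze NAD⁺ without finishing the job. The subtracted wells cannot account for this, since the peptide is the trigger. Clean saturation curves do not reassure me either, because a real substrate can still be poorly coupled.

First, I will rerun each peptide under the plate conditions and record blank-corrected nicotinamide over one hour. At both ends of that hour, I will stop an aliquot with an equal volume of 0.5% trifluoroacetic acid.

Second, I will quantify acylated and free peptide by reverse-phase HPLC against standards, remembering the twofold dilution. The fall in one should equal the rise in the other.

Third, I will work out f = deacylated peptide formed / corrected nicotinamide for each substrate. Acetyl should come out close to 1, and if it is low I will look at calibration and recovery before anything else. A good acetyl result will not vouch for the other two.

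Fourth, I will check f at a shorter time and at low and high peptide concentrations. If it is stable, I can multiply each kcat and kcat/KM by its own f and then rank them. If it drifts, I will fit rates from HPLC product instead.

Finally, I will calculate each yield as f × nicotinamide and subtract it from the starting peptide to find what remains.

For the draft, f ≈ 0.4 turns the HMG reading into about 36 µM product, with 464 µM left. Its twofold lead would shrink to 0.8 times the glutaryl value if glutaryl proved fully coupled, which I do not yet know. The basis for 0.4 is narrow, so I will mark it as provisional and will not borrow it for glutaryl.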